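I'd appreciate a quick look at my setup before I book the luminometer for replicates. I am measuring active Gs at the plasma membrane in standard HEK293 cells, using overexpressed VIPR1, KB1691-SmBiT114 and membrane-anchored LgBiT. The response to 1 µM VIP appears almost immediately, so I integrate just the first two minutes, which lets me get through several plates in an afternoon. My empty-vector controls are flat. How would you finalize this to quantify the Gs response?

Your two-minute window sits where Gq/11 is most likely to inflate the answer. VIPR1 activates that family as well as Gs, and KB1691 picks up a rapid, short-lived Gq/11-dependent signal at the plasma membrane. Empty-vector wells lose both responses, so they cannot tell them apart.

1. Prepare two matched suspensions containing 5 µM coelenterazine-h. Add the Gq/11 inhibitor YM-254890 to one at 1 µM, and DMSO to the other at 0.1%.
2. Plate 100 µL per well and warm for 30 minutes at 37°C. **The inhibitor must remain for the entire measurement.**
3. Reading every 30 seconds, take 5 minutes of baseline and a full 30 minutes after VIP or vehicle.
4. Convert readings to fold over baseline, then subtract each suspension's own vehicle average.
5. Compare the complete curves before choosing a window, and integrate the inhibitor curve as your Gs response.

Expect the curves to differ most at the start. To confirm that the block worked, check that it abolishes recruitment of a p63RhoGEF sensor.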